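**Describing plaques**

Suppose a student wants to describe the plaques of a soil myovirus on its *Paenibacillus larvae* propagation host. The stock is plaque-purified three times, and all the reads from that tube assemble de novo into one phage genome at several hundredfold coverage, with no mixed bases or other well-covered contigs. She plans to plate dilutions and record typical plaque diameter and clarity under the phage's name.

Her plan is sound. Attribution becomes a problem when purity rests on counting rounds, since a soil myovirus stock on a host identified as this species can hold two unrelated phages after three. Here the very tube being plated has a deep assembly showing a single genome, and she is describing typical plaques on the usual host, so no further purity work is needed.

She should choose plates with well-separated plaques, measure their diameters, note their clarity and state the medium and incubation conditions. The description goes under the phage's name.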